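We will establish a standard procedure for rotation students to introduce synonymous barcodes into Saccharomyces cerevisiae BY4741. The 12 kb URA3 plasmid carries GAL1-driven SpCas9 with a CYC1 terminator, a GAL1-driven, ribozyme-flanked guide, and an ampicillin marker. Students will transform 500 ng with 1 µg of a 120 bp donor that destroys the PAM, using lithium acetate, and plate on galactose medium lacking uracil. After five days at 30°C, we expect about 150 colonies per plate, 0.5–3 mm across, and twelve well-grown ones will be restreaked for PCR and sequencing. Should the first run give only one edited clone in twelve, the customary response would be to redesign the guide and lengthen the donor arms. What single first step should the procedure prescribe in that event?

One edited clone in twelve could reflect a poor guide, but that explanation needs testing against how the clones were obtained. A 120 bp donor leaves arms of roughly 50 bp around a short barcode, which is normally ample in yeast, and 1 µg is a large molar excess over the plasmid. Destroying the PAM should prevent recutting. Synonymous changes are unlikely to carry a large fitness cost, and although BY4741 grows relatively slowly on galactose, that affects the whole plate.

The sixfold range in colony diameter is more informative. With very little Cas9 activity, cells grow promptly but remain unedited. With strong activity, unedited cells are removed, but survivors can be delayed by arrest and repair and burdened by continued expression. Plating directly on galactose induces the system from the outset and keeps it on for five days, so growth and editing may well be opposed here. A cell whose plasmid has lost Cas9 or guide function retains URA3 and avoids those costs. The two GAL1 promoters offer a possible route, since recombination between direct repeats can delete the intervening sequence.

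Choosing well-grown colonies could therefore enrich for escapers even when the guide is excellent. Small colonies might instead be petites or cells still being cut, so size alone proves nothing. However, the two explanations predict different results. A poor guide should give little editing at any size, whereas biased picking should give substantially more among the small colonies. Those colonies are already available, and testing them costs one round of genotyping.

The procedure should prescribe returning to the same plate and restreaking twelve small colonies, about 0.5 to 1 mm across, for the same PCR and sequencing before anything is redesigned. Confidence that this is the right first step is high, while enrichment of escapers among the large colonies remains a plausible but unproven cause.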